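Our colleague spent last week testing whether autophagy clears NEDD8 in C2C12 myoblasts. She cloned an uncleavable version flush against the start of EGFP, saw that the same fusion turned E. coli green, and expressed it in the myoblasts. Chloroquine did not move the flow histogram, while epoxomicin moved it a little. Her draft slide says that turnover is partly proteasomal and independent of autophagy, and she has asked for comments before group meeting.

Rebuild the reporter with an eight-residue spacer after NEDD8, and measure its fluorescence per unit of protein in myoblasts before drawing either conclusion. The flush fusion gives very little light in mammalian cells even though it is bright in bacteria. Chloroquine could therefore have doubled the protein without visibly moving the histogram. A spacer can bring back the signal while keeping turnover quick, although the evidence covers few designs and hosts.

To test the rebuild, she should incubate cells with and without 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Each sample should be split between cytometry and a GFP blot in the linear range. The change in mean fluorescence divided by the change in band intensity gives brightness. A severalfold shortfall against a trusted destabilized GFP on that membrane calls for another spacer. A cycloheximide chase will show whether the protein still disappears rapidly.

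For group meeting, she can blot treated cells carrying her existing construct. Any flat chloroquine histogram will need that confirmation even after the rebuild.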